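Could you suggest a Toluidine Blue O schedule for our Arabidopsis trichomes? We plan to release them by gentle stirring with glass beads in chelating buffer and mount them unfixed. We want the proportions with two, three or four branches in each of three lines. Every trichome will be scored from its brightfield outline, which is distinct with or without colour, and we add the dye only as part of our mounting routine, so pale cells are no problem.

You are delivering a dye across a surface that may resist it, and poor delivery can masquerade as absence. Lipid transfer between cells can likewise go undetected across a fine membrane, possibly because its carriers are held back.

Expect some of that here. Stirred trichomes are mostly faint at five minutes and take about an hour to match vortexed ones, probably because they remain intact. But this corrupts a result only if colour determines what is recorded or which cells are counted. A clear trichome has the same branches as a purple one, and you will count both.

Use an ordinary quick stain. Mix equal volumes of suspension and 0.02% dye, wait five minutes, mount, and tally the branches on every trichome.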